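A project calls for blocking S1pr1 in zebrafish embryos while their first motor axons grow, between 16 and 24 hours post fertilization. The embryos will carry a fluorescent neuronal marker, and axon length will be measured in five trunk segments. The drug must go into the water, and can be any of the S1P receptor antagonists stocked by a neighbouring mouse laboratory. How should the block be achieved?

All the candidates were classified in a different animal. Subtype preference belongs to a drug and a protein together, and may change with the species, probably through sequence divergence or unequal uptake.

Going by the bottles would suggest VPC23019, nominally an S1PR1/3 antagonist. Yet at 50 µM it appears to inhibit zebrafish S1pr1, S1pr2, S1pr3a and S1pr5a, so another receptor's axon defect could be blamed on S1pr1.

Start instead with 100 µM TY52156. Despite its S1PR3 label, limited evidence shows it to be selective for S1pr1 among those four. To verify the choice, inject separate batches of one-cell embryos with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a or s1pr5a (300 pg each). Give drug or vehicle from 5.5 to 24 hours, and proceed to the axons if only the s1pr1 phenotype is rescued.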